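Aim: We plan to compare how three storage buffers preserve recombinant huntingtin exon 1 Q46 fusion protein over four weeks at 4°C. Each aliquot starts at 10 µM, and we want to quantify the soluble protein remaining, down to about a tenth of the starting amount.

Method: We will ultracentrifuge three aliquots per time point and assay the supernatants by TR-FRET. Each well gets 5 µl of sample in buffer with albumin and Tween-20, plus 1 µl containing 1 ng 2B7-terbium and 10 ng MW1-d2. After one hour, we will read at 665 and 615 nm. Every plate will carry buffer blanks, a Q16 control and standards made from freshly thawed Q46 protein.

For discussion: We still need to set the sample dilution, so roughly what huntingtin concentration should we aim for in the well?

The antibody amounts set our working range. Taking an IgG as 150 kDa, 1 ng of 2B7-terbium in 6 µl is about 1.1 nM, and 10 ng of MW1-d2 is about 11 nM. Signal requires both antibodies on the same huntingtin molecule, so we expect it to flatten as the protein approaches the roughly 2 nM of donor binding sites. At much higher concentrations, the antibodies end up on separate molecules and the signal falls. A lightly diluted sample could therefore appear unchanged, or even improve, as it loses soluble protein.

We want the starting material comfortably below that bend, while keeping a tenth of it above background. About 0.4 nM in the well occupies at most a fifth of the donor sites and puts our lowest target at 40 pM. We can be fairly sure of the upper limit from the arithmetic, but less sure of the lower one, which depends on antibody affinity and our reader.

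The three storage buffers could in principle affect antibody binding or terbium emission differently, but reaching this concentration takes a dilution of many thousandfold, which should make their carryover negligible. Adsorption becomes more of a risk at such low concentrations, although the albumin and Tween-20 should limit it if they are present throughout. The Q16 control will respond differently because MW1 binding depends on glutamine length, but that does not affect quantification against Q46 standards.

Our aged samples may also contain small oligomers that survive the spin and expose less polyglutamine than the freshly thawed standard. We would then underestimate total soluble protein, so the values are best read as equivalents of fresh Q46. That remains a useful measure of preservation and does not change the dilution we need.

We should aim for about 0.4 nM in the well by diluting every supernatant 1:20,000, for example 1:100 followed by 1:200, in the albumin and Tween buffer. Fully preserved protein will then be 0.5 nM before the antibodies are added. Before the time course begins, we should run the fresh standard once from about 0.01 to 3 nM in the well, to confirm that 0.04 nM clears the blank and 0.4 nM sits on the steadily rising part of the curve.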